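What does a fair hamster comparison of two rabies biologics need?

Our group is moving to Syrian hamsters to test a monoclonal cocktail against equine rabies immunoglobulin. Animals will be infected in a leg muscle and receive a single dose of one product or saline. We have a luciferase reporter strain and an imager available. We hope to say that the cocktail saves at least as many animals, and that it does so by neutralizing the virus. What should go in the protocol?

Put in follow-up of every treated hamster to about day 100. In immunocompetent mice, a single dose against some lyssaviruses can produce apparently healthy animals with clean brain scans that die weeks after the controls. If hamsters do likewise, a short experiment could declare a tie between a product that cures and one that only delays. The mouse results themselves conflict between labs, so use your experiment to find out what happens with your species, strain and doses.

Give each product to an early group and a later group, and log weights and signs throughout. Earlier treatment ought to work better, so confirm any reversal in larger groups. It would be no reason to delay prophylaxis in people.

For imaging, the mouse schedule is a reasonable starting point. Begin three or five days after infection and scan the leg, spine and brain three times a week for a fortnight. Then scan weekly until you get at least two negatives in a row at all sites, and carry on with clinical checks afterwards.

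Count survivors in each group twice, once when the last saline animal dies and once at the end. If a hamster fails late, euthanize it and run quantitative RT-PCR on the brain. A load in the range of the sick saline animals means delayed disease. If none fail, you can report durable protection for that regimen through day 100.

Test the survivors' brains at termination before saying the virus is gone, as the camera misses low burdens. Low-level RNA does not by itself mean infectious virus or impending illness.

Your neutralization claim needs two further controls: an Fc-disabled cocktail with equal neutralizing activity, and treated animals lacking adaptive immunity. If you cannot get those, drop the mechanism claim and compare the products on day 100 survival at each dosing time.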